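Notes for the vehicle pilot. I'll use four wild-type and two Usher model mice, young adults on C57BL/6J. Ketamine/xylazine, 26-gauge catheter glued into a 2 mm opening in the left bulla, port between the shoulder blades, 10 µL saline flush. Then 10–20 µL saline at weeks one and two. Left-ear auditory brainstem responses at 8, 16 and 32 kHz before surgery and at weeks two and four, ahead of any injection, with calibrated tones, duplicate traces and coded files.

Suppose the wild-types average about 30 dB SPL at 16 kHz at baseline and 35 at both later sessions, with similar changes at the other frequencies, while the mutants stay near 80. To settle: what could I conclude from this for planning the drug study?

Your injections exceed the mouse middle-ear space, which is roughly 5 or 6 µL, so retained saline could cause a conductive loss. However, you record a week after the first weekly injection and two weeks after the second, leaving time for drainage. Persistent fluid or ossicular damage would typically cost well over 5 dB, so your wild-type result would argue against either, although it would miss brief losses after dosing.

The untreated right ear could conceal damage if both ears heard the tones equally. With sound coupled to the left canal, or the right ear well plugged, the attenuation should be tens of decibels, so crossover couldn't hold thresholds at 35 dB SPL. I'm taking your left-ear recordings to mean such an arrangement.

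The mutants tell you less. At 80 dB SPL they may have only 10 to 20 dB left before the system's limit, and two animals can't establish safety in that genotype. That doesn't undermine the wild-types, which have ample room to reveal harm.

You could conclude that the surgery, catheter and repeated saline cause little lasting threshold change through four weeks, with 5 dB being within ordinary retest variation. That supports going ahead, since a procedural penalty this small wouldn't hide a rescue of around 15 to 20 dB. Keep catheterized, vehicle-treated mutants as your comparison group and the same interval between dosing and recording. The pilot wouldn't establish that drug reaches the cochlea, or that a vehicle other than saline is equally well tolerated.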